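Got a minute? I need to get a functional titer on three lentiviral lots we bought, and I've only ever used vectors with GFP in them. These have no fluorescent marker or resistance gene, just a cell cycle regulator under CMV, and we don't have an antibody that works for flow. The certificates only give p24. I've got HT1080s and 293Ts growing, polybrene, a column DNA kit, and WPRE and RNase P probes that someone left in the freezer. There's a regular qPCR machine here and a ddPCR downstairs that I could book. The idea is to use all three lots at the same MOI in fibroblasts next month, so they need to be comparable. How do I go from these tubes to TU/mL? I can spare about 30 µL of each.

Transduce HT1080s with a dilution series of each lot, then count vector copies per cell by duplex WPRE and RNase P ddPCR. I'd book the ddPCR because it needs no standard curve. First confirm that your vectors contain WPRE and that the probes have primers and different dyes. If WPRE is absent, use a psi or RRE assay.

- Seed 50,000 cells per well in 12-well plates. The next day, count two spare wells to get the cell number at transduction.
- Add the equivalent of 2, 0.4, 0.08 and 0.016 µL of each lot in duplicate, in 0.5 mL with 8 µg/mL polybrene. This assumes concentrated stocks, so use about fivefold more if they're around 10^6 to 10^7 TU/mL. Include untransduced cells and a known GFP vector if you have one.
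- Change the medium the next morning. Harvest half the cells on day 4, and passage the rest until day 10.
- Extract DNA and run about 50 ng per reaction, with a restriction enzyme that cuts outside both amplicons.

Copies per cell is 2 × WPRE/RNase P, assuming two reference copies. TU/mL is copies per cell × cells at transduction ÷ mL of stock added. For example, 0.4 copies in 100,000 cells from 0.4 µL gives 10^8 TU/mL. Average the dilutions that scale linearly, ideally at 0.1 to 1 copy per cell.

The two harvests matter because unintegrated DNA and leftover plasmid inflate early values, while your regulator could skew late ones by changing growth. Use day 10 if the GFP control and your lots decline similarly. If yours fall much further or the cells arrest, compare lots on day 4.

Run all three together with the same freeze-thaw history as next month's aliquots. Fibroblasts often transduce less efficiently, so spend the leftover virus on a small pilot in them. If ddPCR is unavailable, qPCR against a shared calibrator DNA will still match the lots.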